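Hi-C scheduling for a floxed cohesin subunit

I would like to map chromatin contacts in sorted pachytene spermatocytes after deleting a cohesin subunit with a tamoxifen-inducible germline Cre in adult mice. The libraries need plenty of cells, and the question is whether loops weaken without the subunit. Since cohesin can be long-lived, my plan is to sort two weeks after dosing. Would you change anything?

First count pachytene cells per tubule and score subunit loss by stage on days 0, 2, 4 and 6 after dosing, alongside tamoxifen-treated controls. Waiting can destroy your material. With Ddx4-CreERT2 deletion of Hnrnpa2b1, most spermatocytes are depleted by day 2, but apoptosis nearly empties late pachytene by day 6. Remaining pachytene cells are mostly protein-positive, and whether they escaped deletion or merely retain protein, they would dilute a knockout map. Cohesin might clear more slowly, so extend the series if needed. Sort on the earliest day with enough cells, most of them negative.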